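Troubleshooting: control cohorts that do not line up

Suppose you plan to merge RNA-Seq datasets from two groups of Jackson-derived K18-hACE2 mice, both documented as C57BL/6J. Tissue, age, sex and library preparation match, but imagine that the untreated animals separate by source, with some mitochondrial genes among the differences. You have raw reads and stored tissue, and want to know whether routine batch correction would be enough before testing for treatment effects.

The cohorts may differ genetically. These mice can carry the portion of Nnt that is deleted in C57BL/6J, probably because it persisted from mixed founders through limited backcrossing. Every animal in a cohort can express it, so looking for individual outliers will miss it. Batch correction will neither fix the strain label nor separate genotype from a treatment that coincides with it.

Establish the genotypes first. Offspring of two verified deletion homozygotes can be recorded as deleted. For the rest, work through these steps.

1. Obtain exon 2 and exon 9 from a full-length Nnt transcript. The deletion spares the first and removes the second, so a whole-gene count cannot substitute for them.
2. Scan each animal's raw reads for exact 31-base matches to each exon, for instance with BBDuk. Score a pair once when either mate matches.
3. Treat clear support for both exons as evidence of an intact allele. Treat abundant exon 2 with no exon 9 as homozygous deletion, subject to the next step.
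4. Work out how many exon 9 pairs a heterozygote would have given. Multiply the animal's exon 2 count by the exon 9 to exon 2 ratio from similarly prepared carriers, and divide by two. A zero is convincing when this figure is comfortably above five or so.
5. Resolve unconvincing zeros and confirm positives in DNA, especially where reads are sparse enough to be contamination. Use a PCR that distinguishes both alleles, with deleted and intact controls, and record zygosity. Test every individual where the allele is segregating.
6. Cross-tabulate genotype with source and treatment.

If all animals match, keep source in the model, because other loci may still differ. If genotype varies independently, merge with genotype as an additional covariate. If it coincides with source or treatment, report the confounding and restrict treatment claims to comparisons within a shared source and genotype.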